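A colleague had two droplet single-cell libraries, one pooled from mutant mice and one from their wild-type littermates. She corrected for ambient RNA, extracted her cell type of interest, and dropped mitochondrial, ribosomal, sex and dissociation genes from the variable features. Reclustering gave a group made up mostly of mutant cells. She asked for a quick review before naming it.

Her filters are sensible, but they leave in Cmss1 and Cdk8. These ordinary-looking genes can be elevated across an entire mouse library, even after ambient correction, and pull its cells into their own subcluster. In her design, that would look just like a genotype effect.

She should exclude both from the variable features, together with Gm42418 and Malat1, while preserving the counts. Support for these names is observational, so she also needs to check her own data, using the cells she set aside.

Within each major cell type, she should calculate the fold change between libraries and collect genes that move more than about twofold in the same direction everywhere. A handful with no common function should be excluded too. A coordinated pathway may be real and should stay.

She can then rerun PCA and clustering, and compare loadings, markers and library composition with her first attempt. If the group persists with coherent markers, it is a reasonable candidate state. Firmly attributing it to the mutation will take replicate libraries.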